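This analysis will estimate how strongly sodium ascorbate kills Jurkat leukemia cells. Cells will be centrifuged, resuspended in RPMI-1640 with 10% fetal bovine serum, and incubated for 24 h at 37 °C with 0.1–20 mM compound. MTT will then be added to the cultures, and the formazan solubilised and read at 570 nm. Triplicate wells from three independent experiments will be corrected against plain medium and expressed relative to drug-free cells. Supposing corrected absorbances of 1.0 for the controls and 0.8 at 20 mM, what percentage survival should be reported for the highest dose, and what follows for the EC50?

No survival percentage should be reported from this reading, and it cannot place the EC50. The arithmetic gives 80%, suggesting an EC50 above 20 mM, but that requires the formazan to come from living cells.

Ascorbate reduces MTT directly, and here MTT is added to cultures that still contain it. Some will oxidise over 24 h, but even a tenth of the top dose is 2 mM, comparable to the roughly 1 mM MTT normally used. Neither the plain medium blank nor the drug-free control contains ascorbate, so neither corrects for this. The extra colour rises with dose and hides killing, and an absorbance of 0.8 could occur with nearly all the cells dead.

The cells will therefore be pelleted, washed and resuspended in fresh medium before MTT is added. Cell-free wells at each dose will be processed identically to check for carryover, and killing will be confirmed by trypan blue counts. The EC50 will be fitted only to the data from washed cells.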